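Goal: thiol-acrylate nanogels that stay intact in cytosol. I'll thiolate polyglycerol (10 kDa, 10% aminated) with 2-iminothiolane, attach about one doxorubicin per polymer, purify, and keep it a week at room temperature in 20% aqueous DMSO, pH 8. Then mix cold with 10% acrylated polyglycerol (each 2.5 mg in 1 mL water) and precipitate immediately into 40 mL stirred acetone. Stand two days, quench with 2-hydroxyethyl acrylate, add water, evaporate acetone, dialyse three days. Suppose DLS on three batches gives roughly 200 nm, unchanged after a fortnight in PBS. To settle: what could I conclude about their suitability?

A week in 20% DMSO at pH 8 strongly favours thiol oxidation, and iminothiolane adducts can also lose their thiols by cyclisation. Few thiols will probably remain to react with acrylate. With roughly a dozen thiolation sites per polymer, disulfides could themselves build a network, giving 200 nm particles that survive in PBS, which contains no reductant. Millimolar cytosolic glutathione would cleave those bridges. The DLS therefore shows reproducible size and stability in buffer, but these particles may well fall apart in cytosol. Remake them with freshly thiolated polymer, confirm free thiols by Ellman's assay just before mixing, and compare size and scattering intensity with and without 10 mM glutathione at 37 °C.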